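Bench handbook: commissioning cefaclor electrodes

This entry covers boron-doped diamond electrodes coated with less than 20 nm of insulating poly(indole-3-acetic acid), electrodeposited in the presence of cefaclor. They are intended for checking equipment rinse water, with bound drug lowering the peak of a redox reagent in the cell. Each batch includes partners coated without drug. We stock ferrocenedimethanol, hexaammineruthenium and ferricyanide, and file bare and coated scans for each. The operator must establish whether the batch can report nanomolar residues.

1. Select 10 mM ferricyanide in pH 7.4 phosphate buffer, even though anionic coatings suppress its peak. Binding is visible only while the extracted coating still limits the reagent's reaction.
2. Do not approve a reagent from its coated scan. All three can be blocked then, yet the thinner, more porous extracted layer may scarcely hinder the other two.
3. Strip the template in stirred 0.1 M NaOH for 30 minutes, since longer treatment can impair rebinding.
4. Record the differential pulse peak, I₀. Require a marked recovery that stops clearly short of the bare value. Complete recovery suggests damage or the wrong reagent.
5. Rinse, stir in reagent-free sample for about 30 minutes, rinse again and record I. Fix the water volume so that losses are comparable.
6. Calibrate S = (I₀ − I)/I₀ against log concentration over 10–1000 nM, including the drug-free partners to expose nonspecific uptake. Use fresh, replicate films, because reuse is unreliable and coatings on diamond vary.
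7. Run blanks, spikes and related antibiotics to reveal drift, matrix effects and cross-binding.

This reagent preference is not widely tested. If ferricyanide remains blocked, compare all three by S and its margin over the partners.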